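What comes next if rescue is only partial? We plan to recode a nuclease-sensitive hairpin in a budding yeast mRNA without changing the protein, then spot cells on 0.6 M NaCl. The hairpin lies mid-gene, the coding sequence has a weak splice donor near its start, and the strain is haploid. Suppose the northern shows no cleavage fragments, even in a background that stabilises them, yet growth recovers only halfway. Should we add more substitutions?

Best answer: Residual cutting is the natural suspect, but the absence of fragments even where they would accumulate argues against it.

Consider instead what the edit adds. Any bases that displace one recognition site may spell another, and the molecule then escapes one enzyme only to meet a second.

Your weak donor could pair with an acceptor formed by the recoding, probably committing some transcripts to decay. Halfway rescue would then undersell cleavage, and further substitutions might leave the acceptor intact.

A synonymous allele can be fully uncleavable and still lose RNA through new splicing, so test for that next. Look for newly created YAG motifs, where Y is C or U, following a pyrimidine-rich stretch. Delete a few codons in frame at the hairpin tip, and verify protein function. Spot that strain beside wild type, the recoded strain, a donor mutant and a recoded donor mutant. Added splicing is implicated if the deletion beats the recoding, the double mutant matches the deletion, and the donor change alone does little. Confirm the junction by RT-PCR and sequencing.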